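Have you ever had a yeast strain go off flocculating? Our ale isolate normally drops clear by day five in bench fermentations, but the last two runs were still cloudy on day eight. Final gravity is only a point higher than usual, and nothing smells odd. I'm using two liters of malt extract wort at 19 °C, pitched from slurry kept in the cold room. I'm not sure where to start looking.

It's a common problem with repitched yeast, and I'd suspect the slurry first. Storage stresses the cells, and repeated harvesting can enrich variants that flocculate poorly. Restarting from frozen stock or your earliest slope usually fixes it.

These are the causes I'd consider, in order:

- The population has drifted. Flocculation genes are unstable, and saving yeast that settles late favors the powdery types. Restreak and keep colonies that settle well.
- The slurry is tired. Slow fermentation leaves sugar that inhibits flocculation, which could fit your extra gravity point. Aim for over 90% viability by methylene blue, store it under two weeks, and pitch about 18 billion live cells into two liters at 1.048.
- Calcium is low, particularly if your water or extract has changed. Adding 0.4 g of calcium chloride dihydrate to two liters supplies about 55 ppm.
- A wild yeast has crept in. This needn't smell odd, though it often lowers final gravity. Plate on WLN or copper sulfate agar and discard the slurry if it's mixed.

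Start by putting a drop of the cloudy beer under the microscope. If there are few cells, you have a haze problem and should try another extract lot. If it's full of yeast, add about 100 ppm calcium to a sample, swirl, and stand it beside an untreated one. Clumping within half an hour points to calcium.

For the next run, split one well-aerated wort four ways, comparing slurry and freshly grown stock, each with and without calcium, at equal live cell counts. If only the fresh stock clears, replace the slurry. If you have no early stock, streak the slurry, grow ten colonies in tubes of wort, and keep one that both finishes and settles properly. Freeze it in 15% glycerol at −80 °C and return to it every five to eight pitches.

The current batches should clear with two or three days at 2 °C, plus gelatin finings if needed.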